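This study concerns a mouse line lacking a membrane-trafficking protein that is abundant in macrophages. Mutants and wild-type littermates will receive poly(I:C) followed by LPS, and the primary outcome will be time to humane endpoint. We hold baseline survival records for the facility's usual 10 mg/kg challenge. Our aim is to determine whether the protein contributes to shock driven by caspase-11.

We will first establish the lowest LPS dose in PBS at which primed Tlr4−/− mice reliably reach endpoint, observing beyond 48 hours. Milder challenges can still require TLR4, so a mutation that only impaired that receptor could mimic a caspase-11 defect. Titration will begin near 25 mg/kg, a value needing local confirmation. Casp11−/− controls must retain an advantage, but we will accept losing roughly three quarters of them without reducing the dose. Mutants will be compared with littermates by log-rank test at that dose. If no dose qualifies, survival will not support pathway assignment.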